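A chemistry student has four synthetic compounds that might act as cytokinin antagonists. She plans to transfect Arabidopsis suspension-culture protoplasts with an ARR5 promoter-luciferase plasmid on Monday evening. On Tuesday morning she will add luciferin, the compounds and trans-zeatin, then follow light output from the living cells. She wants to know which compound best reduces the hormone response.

**Question 1. What should change in her timetable, and why?**

She should transfect in the morning, add luciferin and start reading at hour six, treat at hour seven and record until hour seventeen. Overnight, basal light rises and hides most induction, presumably because luciferase accumulates. She cannot count on longer luciferin equilibration to restore it.

**Question 2. Will the reporter then respond enough to compare antagonists?**

It probably will not. Zeatin may add less than a tenth to its integrated light, so even complete inhibition could disappear into noise. She should co-transfect 1 µg ARR2 plasmid with 3 µg reporter per 200,000 protoplasts. This B-type response regulator enlarges the hormone-specific signal roughly tenfold or more.

**Question 3. How should she score the compounds?**

For each compound and the solvent control, she should calculate S as the post-treatment area under the zeatin curve minus that under the matching mock curve. Inhibition is 1 − S(compound)/S(solvent). Support for this design comes mainly from strong protein inhibitors, so she should check that graded ARR22 doses reveal partial inhibition.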